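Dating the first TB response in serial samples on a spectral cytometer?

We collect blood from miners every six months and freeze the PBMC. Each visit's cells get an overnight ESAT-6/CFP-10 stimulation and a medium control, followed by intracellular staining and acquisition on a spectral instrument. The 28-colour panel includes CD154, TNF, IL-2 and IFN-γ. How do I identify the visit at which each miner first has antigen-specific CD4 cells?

Base every visit's call on a single Boolean gate: CD4 cells positive for IFN-γ or TNF or IL-2. These cytokines are usually scarce before sensitisation and climb clearly afterwards. In thawed cells cultured overnight, background-subtracted CD154 can appear in something like half of people with a negative interferon-gamma release assay (IGRA), and may barely change when they convert. It could make your miners look sensitised from enrolment. Spectral unmixing cannot remove non-specific activation or counting noise.

For each visit, take the cytokine-positive and total CD4 counts from both wells. Fit the Bayesian mixture model MIMOSA, or run one-sided Fisher's exact tests with Benjamini–Hochberg adjustment. Your first detected response is the earliest visit with both a false discovery rate no higher than 0.01 and a frequency at least threefold that of its own control. A weak response may have begun earlier.

The evidence on CD154 is thin and differs across labs. Keep CD154-only cells in a separate column, then plot both readouts across a few known IGRA conversions to see which follows them on your instrument.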